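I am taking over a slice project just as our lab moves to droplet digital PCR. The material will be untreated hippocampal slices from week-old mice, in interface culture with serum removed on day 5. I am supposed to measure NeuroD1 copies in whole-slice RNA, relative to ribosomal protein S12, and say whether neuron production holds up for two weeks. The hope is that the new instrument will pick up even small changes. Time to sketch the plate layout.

I should put doublecortin (DCX) on the plate and anchor it to freshly cut day 0 slices. Whole-slice NeuroD1 stays more or less fixed in this preparation while new granule cell production drops by roughly nine-tenths. That is a property of the RNA, so counting molecules more precisely will not repair it.

The cause is unsettled. Granule cells that mature in the dish might keep NeuroD1 switched on. Alternatively, older neurons might always carry enough to conceal the loss of progenitors, and then bulk measurements of fresh hippocampus could mislead as well. My layout is the same under either explanation, though I will not assume fresh tissue is exempt.

I need replicate pools of four to six slices on days 0, 3, 7 and 15, with each DCX/S12 copy ratio divided by the day 0 mean. The early samples matter most, since DCX roughly halves in three days. Fresh age-matched hippocampus goes alongside, as maturation could contribute. DCX falls less than production does, so I will report its direction and require newborn cell counts for any treatment claim.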